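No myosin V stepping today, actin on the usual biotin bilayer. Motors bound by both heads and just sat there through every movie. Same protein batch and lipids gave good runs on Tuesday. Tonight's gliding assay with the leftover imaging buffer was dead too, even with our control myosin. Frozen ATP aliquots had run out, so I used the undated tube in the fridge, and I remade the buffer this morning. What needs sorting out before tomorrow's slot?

Sort out the ATP first, and remake the buffer alongside it. Myosin V parked on both heads is what you get with no usable ATP, or with enough ADP to compete. The dead gliding assay with control myosin puts the fault in the solution, so leave the protein, bilayer and tip alone. The undated tube is the main suspect, followed by a slip in this morning's buffer, such as missing magnesium or EDTA picked up instead of EGTA.

Make 100 mM ATP from powder, or borrow a trusted frozen aliquot. Bring it to pH 7 with KOH or NaOH, since it dissolves quite acidic, and check the concentration at 259 nm using 15.4 per mM per cm. Freeze it in dated, single-use aliquots. Remake the buffer from Tuesday's recipe, ticking off each component and checking the pH. A typical one is 20 mM imidazole at pH 7.6, 25 mM KCl, 2 mM MgCl2 and 1 mM EGTA, with fresh DTT. Recheck the ATP dilution arithmetic too, as the fridge tube may not have been your usual concentration.

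Before the slot, run gliding with control myosin in new buffer with new ATP. If that moves, you're ready. Two more flow cells, one with today's buffer and new ATP and one with new buffer and fridge ATP, will identify the culprit. If even the all-new mix is dead, borrow working buffer and ATP to test your stock solutions, and check anything else the two assays share, especially the actin.

Tomorrow, rinse the cantilever holder and stage well and start at Tuesday's ATP concentration, diluted that morning and kept on ice. If motors still sit there, exchange into 1 mM ATP. Healthy ones should run off or detach almost at once, which would tell you that the working dilution was too low. If anyone has used apyrase or hexokinase on that holder, clean it especially thoroughly, because traces can consume micromolar ATP.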